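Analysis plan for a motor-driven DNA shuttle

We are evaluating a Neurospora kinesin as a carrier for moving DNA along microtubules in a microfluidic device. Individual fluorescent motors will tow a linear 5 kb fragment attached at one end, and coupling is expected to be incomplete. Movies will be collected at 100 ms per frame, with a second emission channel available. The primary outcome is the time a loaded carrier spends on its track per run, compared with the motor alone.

Measure loaded carriers as their own population, and allow for runs longer than those of the bare motor. Negligible drag does not guarantee equal durations. Large DNA diffuses slowly, keeping a detached motor near its track, where it can probably reattach too quickly for the camera to register a break.

We will provisionally assume 1.5 times the bare duration. That figure rests on thin evidence for kinesin-1 with 3 kb DNA and may not transfer, so track lengths, illumination, and recording times will cover the distribution's tail at twice the bare mean.

DNA will be labeled in the second channel, and uncoupled motors in the same movies will serve as controls. Both groups will share one minimum duration, and we will bootstrap the ratio of their fitted means. Assuming brief gaps and unchanged intrinsic detachment, p = 1 − τ_bare/τ_loaded estimates how often cargo converts an escape into a hidden reattachment. A single-exponential fit will not count against this explanation.

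Controls will check for equal velocities and for sticking by DNA alone. A shorter fragment and a saltier buffer should each lower the ratio if reattachment explains it.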